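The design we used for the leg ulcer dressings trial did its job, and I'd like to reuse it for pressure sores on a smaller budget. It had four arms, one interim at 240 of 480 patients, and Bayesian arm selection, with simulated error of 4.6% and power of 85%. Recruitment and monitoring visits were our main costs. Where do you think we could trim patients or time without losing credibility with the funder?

My first choice would be an earlier interim with firmer dropping rules, since half your patients are currently recruited before anything can change. Simulate looks at about 160 and 280, keeping control and at most two dressings after the first, with futility stopping at both. If your selection uses expected loss, an earlier look could push the error above 5%, probably because a dressing can be paused on a lucky estimate and still win. Check with the total fixed, and move the first look later until the error is on target before tuning early stopping. Binding futility rules that disqualify dropped dressings need not have this problem. Accepting 80% power would separately cut numbers by roughly 12%, to about 425.

If one dressing is a weak candidate, omitting it saves more, as three arms need about a quarter fewer patients. Adjusting for baseline sore area and category, and analysing time to healing, can also recover power. I wouldn't shrink the trial by assuming a larger effect, which reviewers will challenge.

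For monitoring, propose central data checks and remote review, with one early visit per site and further visits triggered by problems. Favour fewer, high-recruiting sites, and keep blinded assessment of healing, using photographs where practical.

The 4.6% and 85% won't transfer automatically, so rerun the simulations with pressure sore healing rates, deaths, dropout and realistic outcome delays. If healing takes twelve weeks and recruitment is fast, early looks will save little unless you select on something quicker, such as four-week area reduction. Give the funder both expected and maximum costs, and budget for the maximum, because early dropping only lowers that if you reduce the cap too.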